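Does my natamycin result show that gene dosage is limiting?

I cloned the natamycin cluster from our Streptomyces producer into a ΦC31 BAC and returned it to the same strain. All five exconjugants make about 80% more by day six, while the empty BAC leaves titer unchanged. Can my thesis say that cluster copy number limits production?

The usual empty-vector comparison misses that your extra cluster also has a new location. A single moved copy may match two copies, or gain nothing.

Delete the native cluster, confirm production stops, and integrate your BAC at the same ΦC31 site. Verify that there is one copy, then ferment several clones alongside your existing strains. Matching the empty-vector titer supports dosage, matching the two-copy titer means relocation suffices, and falling between suggests both.

Findings are limited and vary between labs, so check your own strain. Meanwhile, report both explanations.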